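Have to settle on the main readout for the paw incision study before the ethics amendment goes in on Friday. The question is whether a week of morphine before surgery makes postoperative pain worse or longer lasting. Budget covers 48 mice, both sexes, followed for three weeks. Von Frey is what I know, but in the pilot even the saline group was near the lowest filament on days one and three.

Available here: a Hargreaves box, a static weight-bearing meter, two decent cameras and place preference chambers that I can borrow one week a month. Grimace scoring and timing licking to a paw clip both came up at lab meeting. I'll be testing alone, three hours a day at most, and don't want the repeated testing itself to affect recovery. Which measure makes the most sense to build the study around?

I'd keep von Frey and make time to recovery the primary outcome. The early floor hides whether pain is worse, but prolonged sensitivity should show as controls recover. For Friday's amendment, I'd specify the following.

1. Cross morphine or saline with incision or sham, giving twelve per group, six of each sex. Check power against the pilot, accepting that only large sex differences will show.
2. Take baselines before morphine and again before surgery, since morphine itself can lower thresholds. Fix the interval from the last dose so withdrawal is comparable.
3. Test blind on days 1, 3, 7, 10, 14, 17 and 21, with filaments down to 0.008 g. Staggered, balanced cohorts of twelve should fit three hours, including habituation.
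4. Define recovery as two consecutive sessions at 80% or more of the pre-morphine baseline, censoring mice that never recover.
5. Film grimace and guarding at baseline, three hours, and days 1 and 2, before any filaments. These secondary measures address early severity without touching the wound.

If pilot controls were still at the floor after two weeks, I'd switch to Hargreaves, where lamp intensity can be adjusted for range. Static weight bearing is fiddly in mice, paw clips risk altering recovery, and place preference is limited by chamber access and complicated by prior morphine.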